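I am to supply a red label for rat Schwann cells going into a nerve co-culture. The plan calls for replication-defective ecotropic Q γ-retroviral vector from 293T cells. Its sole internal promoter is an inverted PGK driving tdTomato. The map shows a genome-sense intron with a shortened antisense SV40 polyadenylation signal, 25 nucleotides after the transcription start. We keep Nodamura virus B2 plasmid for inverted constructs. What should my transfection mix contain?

My reflex is to add B2, since it suppresses RNA interference and helps plain inverted cassettes. But this construct already has its own remedy, an intron designed to cut the opposing transcript short. With EF-1α in ecotropic Q made in 293T cells, B2 on top of that intron brings the titer down, and the intron by itself beats B2 by itself.

That penalty isn't established for PGK and tdTomato, but if it carries over, my extra plasmid would cost me labeled cells. With an ecotropic envelope and no second inverted promoter, the sensible starting point is the intron alone.

I'll use calcium phosphate with 2 μg of transfer plasmid and 2 μg of pCL-Eco per 9.5 cm² well, and harvest even if the producers are dark, because the intron silences the reporter there. The familiar million units per mL belongs to EF-1α, so I'll measure my own titer on mouse cells below 25% positive, as positive fraction × cells seeded ÷ mL applied. The B2 stays in the freezer.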